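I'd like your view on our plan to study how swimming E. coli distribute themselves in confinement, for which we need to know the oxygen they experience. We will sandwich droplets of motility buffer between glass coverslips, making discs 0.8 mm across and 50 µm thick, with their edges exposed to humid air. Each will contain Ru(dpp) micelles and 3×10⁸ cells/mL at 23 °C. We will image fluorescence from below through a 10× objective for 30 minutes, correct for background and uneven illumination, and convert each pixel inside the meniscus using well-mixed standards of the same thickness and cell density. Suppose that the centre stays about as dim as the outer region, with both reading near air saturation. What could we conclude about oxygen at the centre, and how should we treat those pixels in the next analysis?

What does dim mean here? Oxygen quenches Ru(dpp), so a depleted centre would be brighter than the rim. A uniformly dim disc suggests plentiful oxygen, provided that is physically plausible.

Should I have expected depletion? I will assume a generous respiration rate for motility buffer at 23 °C, 10⁻¹⁸ mol per cell per second. Multiplying by 3×10¹¹ cells per litre gives a consumption, Q, of 0.3 µM/s. For a disc fed from its edge, the steady central deficit is QR²/4D. With a radius of 0.4 mm and diffusivity of 0.002 mm²/s, that is (0.3 × 0.16)/(4 × 0.002) = 6 µM, against roughly 260 µM at saturation.

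Could a larger deficit develop later? The diffusion time is about R²/4D = 0.16/0.008 = 20 seconds, so thirty minutes is ample to reach steady state.

Could the standards read correctly while the droplet misleads me? Matching thickness and cell density accounts for path length, scattering and dye binding to cells, while humid air limits concentration by evaporation. The droplet does have a curved edge, but that affects a band comparable in width to the 50 µm gap, far from the centre.

Might respiration have depleted the air standard? If so, it would be too bright and would inflate the readings. However, the droplet's outer region lies next to air and provides its own reference. It would then read above saturation, which it does not.

What if the dye were unresponsive, or the micelles suppressed respiration? Unresponsive dye would also fail in the cell-containing standards, and slower respiration would only bring the centre closer to saturation. Neither makes hidden anoxia credible.

So what do I conclude? The centre is near air saturation, probably within a few percent of the rim, although a gradient that shallow may be unresolved. I am confident because the measurement and the transport estimate agree independently. Keep the central pixels, convert them as planned, and treat them as valid measurements of well-oxygenated buffer when you analyse the cell distribution.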